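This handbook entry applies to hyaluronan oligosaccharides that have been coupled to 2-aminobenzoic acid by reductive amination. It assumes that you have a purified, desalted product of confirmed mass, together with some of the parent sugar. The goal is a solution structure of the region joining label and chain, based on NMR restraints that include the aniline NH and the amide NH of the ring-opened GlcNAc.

A structure obtained under customary conditions may be poorly defined at the very junction you care about. Both pH 6 and the compromise of 7.5 to 8 suggested by generic exchange rates are likely to be too low. The aniline NH probably exchanges through protonation even in mild base, whereas the amide lasts further into base than predicted.

1. Dissolve the product in 95% H2O and 5% D2O to keep the NH sites protonated. Treat pH 9.4 as the leading candidate.
2. Acquire 1D spectra from pH 6 to about 10 at the NOESY temperature, sampling closely above 8.5. Never shorten this range by calculation. The exchange rates match at pH = [pKw + log10(kA/kB)]/2, where kA is the aniline's acid-catalyzed constant and kB is the amide's base-catalyzed constant, so tenfold errors in both can cost a whole unit.
3. Follow each linker NH individually, since other amides may behave differently. Exchange at rate k adds about k/π hertz of linewidth, and cooling should reduce it. Run the NOESY where the weaker signal is best.
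4. Assign proton and carbon shifts there and at pH 6. Agreement supports one conformation across the range, while substantial changes mean the structure may apply only in base.
5. Compare shifts with the parent sugar near pH 6. Unchanged residues can keep their known conformations. The opened ring is flexible, so fit an ensemble to its own NOEs and three-bond couplings.
6. Measure NH temperature coefficients. An aniline value of only a few ppb/K in magnitude suggests hydrogen bonding to the ortho carboxylate.

The figure of 9.4 comes from a single compound and may vary with buffer and temperature. Lower values may still give useful restraints. Screen other labels afresh, especially the 3- and 4-amino isomers, which lack this hydrogen bond. Keep unmodified reducing sugars out of base, where they can epimerize or degrade.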